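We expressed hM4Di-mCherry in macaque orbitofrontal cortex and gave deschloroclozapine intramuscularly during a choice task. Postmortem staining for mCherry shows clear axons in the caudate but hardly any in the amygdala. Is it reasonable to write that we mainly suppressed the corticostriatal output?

That wording could wrongly exclude the amygdala pathway. Your stain locates the receptor, and axons carrying too little to detect can still lose output when a systemic ligand inhibits their cell bodies. Map the projections with an unfused reporter, either co-expressed or delivered by a matched injection that labels similar cells, and stain and image both identically. Count any additional territory as potentially affected. The size of any mismatch in your preparation is unknown until you check. Without that tissue, describe where the receptor was detected and say that inhibition may have reached other outputs.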